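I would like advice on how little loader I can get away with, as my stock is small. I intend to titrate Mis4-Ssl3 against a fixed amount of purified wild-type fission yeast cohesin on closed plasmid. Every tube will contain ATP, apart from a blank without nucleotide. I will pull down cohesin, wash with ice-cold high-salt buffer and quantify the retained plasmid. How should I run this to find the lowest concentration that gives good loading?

Your cold washes will do the job. They become misleading when hydrolysis is blocked with ADP·BeF₃, where cohesin and loader form an intermediate that stays on closed DNA and passes for the finished product. Your titration uses wild-type protein with loader and ATP, and cold washes are adequate for detecting that loading.

Make a master mix of cohesin and plasmid, and add a twofold dilution series of loader, including a tube with none. Even out the volume of loader storage buffer so that every reaction has the same salt concentration. Put the highest loader concentration in the nucleotide-free blank.

Start the other reactions with ATP and incubate all tubes for the same time. Capture cohesin, give each sample identical cold high-salt washes, and recover the DNA. Express it as a fraction of input, subtract the blank, and plot the result against loader concentration. Repeat the series on another day, then use the lowest concentration that reproducibly gives a signal near the top of the curve.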